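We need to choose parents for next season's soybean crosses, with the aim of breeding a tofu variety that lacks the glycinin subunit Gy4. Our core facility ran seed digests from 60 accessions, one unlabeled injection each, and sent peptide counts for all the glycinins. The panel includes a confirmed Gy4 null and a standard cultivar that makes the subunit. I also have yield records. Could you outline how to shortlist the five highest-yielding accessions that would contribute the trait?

Settle Gy4 status before ranking by yield. Glycinins resemble one another, and a true null can show several peptides supposedly unique to Gy4. A two-peptide filter, or a demand for no peptides, could discard your best parents.

First, map Gy4-exclusive peptides onto the mature protein. Count the residues they cover across the whole panel, and express each accession's coverage as a percentage of that total.

Next, plot this against the mean count of non-overlapping exclusive peptides spanning the region. Locate your two controls, and draw cutoffs in the gap between groups. Accessions with broken coverage and trace counts, like the null, are your candidates. Hold back intermediates and those with strong but partial signal. Check that another abundant glycinin stays steady, so that poor runs don't pass as nulls. If there is no gap, report abundance only.

Then rank candidates by yield, and confirm the top five by sequencing or a specific antibody. This scoring has unknown error rates and cannot distinguish a null from very low expression.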